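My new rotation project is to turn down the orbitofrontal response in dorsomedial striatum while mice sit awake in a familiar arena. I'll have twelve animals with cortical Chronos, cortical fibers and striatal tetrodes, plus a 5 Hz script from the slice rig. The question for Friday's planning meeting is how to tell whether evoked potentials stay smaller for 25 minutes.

I can't rely on that script. A session of 5 Hz, like theta-burst, leaves this awake response roughly at control level, and I can't say why. I shouldn't generalize, though: similar protocols work elsewhere in awake mice, and labs' findings differ. I need my own comparison, so six mice will get test pulses only.

Sustained 60 Hz does produce strong depression, which I can't yet call synaptic. I'll give the other six two five-minute blocks, spaced by 14 minutes, record half an hour either side, and compare per-mouse changes between groups.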